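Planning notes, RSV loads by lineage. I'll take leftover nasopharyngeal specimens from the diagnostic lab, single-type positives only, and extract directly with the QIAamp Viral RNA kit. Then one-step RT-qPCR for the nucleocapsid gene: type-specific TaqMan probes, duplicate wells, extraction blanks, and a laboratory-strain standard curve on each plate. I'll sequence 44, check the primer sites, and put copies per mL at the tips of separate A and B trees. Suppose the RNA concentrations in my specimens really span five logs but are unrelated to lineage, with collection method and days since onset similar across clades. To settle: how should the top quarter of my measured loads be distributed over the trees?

My standard is a laboratory strain, while my specimens contain circulating viruses, so I need to ask whether they amplify alike. A mismatch shared by every specimen of one type would shift all its values together and preserve their ranks. One confined to a clade would not cancel, and could make that clade look low without disturbing the standard curve or duplicates.

How much would that take? Loads spread over five logs have a standard deviation of roughly 1.2 logs. A typical tolerated mismatch might cost up to a cycle or two, roughly 0.3 to 0.6 log, which would move a few borderline specimens. Emptying a reasonably sized clade of high values would take something like a tenfold to hundredfold under-reading. A bad mismatch near a primer's 3′ end or under the probe could do that, but the nucleocapsid gene is fairly conserved, and my sequence check will expose such changes provided I include the probe site.

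The A and B assays could also have different calibration offsets. Those would affect which type contributes more to a pooled top quarter, but they cannot reorder tips within either tree. Ranking within each type removes the issue.

Finally, sequencing works best on strong specimens, so my 44 may overrepresent high loads. That narrows the range, but should not create clustering if success is similar across clades. I'll define the quarter among the sequenced specimens.

I therefore expect about 11 high-load tips scattered across the two trees, with each clade holding them roughly in proportion to its size. A clade of eight should have about two, although none or four would be unremarkable. A few will be neighbours by chance, and shuffling loads among tips within each tree should show no convincing association with lineage.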